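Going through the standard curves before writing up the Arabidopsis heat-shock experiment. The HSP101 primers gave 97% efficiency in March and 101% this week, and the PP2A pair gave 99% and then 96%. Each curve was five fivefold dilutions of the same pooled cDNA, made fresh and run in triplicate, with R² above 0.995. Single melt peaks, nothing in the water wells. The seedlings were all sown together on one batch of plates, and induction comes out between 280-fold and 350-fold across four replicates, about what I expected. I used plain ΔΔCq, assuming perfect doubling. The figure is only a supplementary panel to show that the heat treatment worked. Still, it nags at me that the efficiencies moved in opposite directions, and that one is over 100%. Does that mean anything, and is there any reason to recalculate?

No, it means nothing worrying, and there is no need to recalculate. Shifts of three or four percentage points are ordinary variation between freshly made standard curves, and two assays can easily drift in opposite directions. Efficiency is estimated from a fitted slope, so a reaction close to perfect doubling will sometimes read just over 100%. Your 97% and 101% correspond to slopes of about −3.40 and −3.30, a gap that slight pipetting differences can produce.

Both pairs are comfortably within the usual 90 to 110% range and close to each other, which is what plain ΔΔCq requires. Over the roughly eight cycles behind your induction, using either HSP101 estimate would turn 300-fold into about 265-fold or 313-fold. That is comparable to your replicate spread and leaves the conclusion untouched.

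Plot the four replicates as individual points, ideally on a log axis. In the methods, you could write, "Expression relative to PP2A was calculated by the ΔΔCq method; primer efficiencies were 96 to 101%, with R² above 0.995." The heat treatment clearly worked, and the panel is ready to write up.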